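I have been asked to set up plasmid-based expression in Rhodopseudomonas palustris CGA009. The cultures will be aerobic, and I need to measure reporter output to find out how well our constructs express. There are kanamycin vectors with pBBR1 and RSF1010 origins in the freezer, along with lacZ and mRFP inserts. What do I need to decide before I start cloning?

The marker comes first. Kanamycin holds pBBR1-mRFP well, but leaves pBBR1-lacZ and RSF1010-mRFP below one copy per chromosome in growing cultures. I therefore cannot trust turbidity or another plasmid's success. Gentamicin gives those two several copies or more and severalfold higher signal.

Other combinations need their own evidence. For those, I will grow three independent transformants as planned and measure marker per chromosomal dxs by qPCR, with wild-type and same-marker pBBR1-mRFP controls, requiring several copies and consistent output. I will build with gentamicin resistance and select with 300 µg/mL gentamicin sulfate.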